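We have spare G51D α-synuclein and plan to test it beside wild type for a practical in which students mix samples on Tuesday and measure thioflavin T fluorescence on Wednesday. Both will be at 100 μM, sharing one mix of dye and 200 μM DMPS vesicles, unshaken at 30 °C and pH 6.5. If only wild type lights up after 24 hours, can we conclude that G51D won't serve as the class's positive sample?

Best answer: Many would suspect bad dye or vesicles, but a wild-type signal from the same mix clears both. Your design also resembles a familiar trap, in which a slow starter is dismissed on a fast performer's schedule. Glioma cultures in serum can seem to have lost the ability to make spheres, only to regrow them weeks later. G51D may well do something comparable, staying dark for around 200 hours before becoming fifty times brighter than wild type. A claim about whether it ever aggregates would need 400 hours or more.

But a deadline misleads only when what happens afterwards bears on the question. Your students measure on Wednesday, and a signal arriving the following week is no use to them. So yes, the conclusion holds. Run the 24-hour test, and if G51D is flat, give the class wild type.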